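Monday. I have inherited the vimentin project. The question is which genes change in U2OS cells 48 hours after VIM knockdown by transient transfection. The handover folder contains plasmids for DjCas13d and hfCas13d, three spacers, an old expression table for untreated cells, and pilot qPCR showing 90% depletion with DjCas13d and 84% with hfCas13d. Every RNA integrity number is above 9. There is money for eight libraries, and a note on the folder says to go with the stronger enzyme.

Before following that note, I need to know how abundant VIM is. Cas13d starts cutting bystander RNAs once it binds its target, so more target means more active enzyme. The table puts VIM well inside the top 5% of transcripts, which I treat as risky, although no safe cutoff is established.

That points to hfCas13d. Against such a target, DjCas13d can push hundreds of genes up or down, and I would mistake them for vimentin biology. With the same spacer, hfCas13d usually changes far fewer. Six points of knockdown is a small price.

The integrity numbers cannot reassure me, because the distortion can happen with intact rRNA. Non-targeting guides leave the enzyme inactive, so they cannot subtract it, and extra replicates would only make it more significant. If I need deeper depletion, I will try the other spacers. Using less DjCas13d is no guarantee, since even modest knockdown can come with distortion, and CasRx has strong collateral activity too.

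Labs report mixed results, and this ranking rests on few targets and cell lines, so I will check it here. I will co-express an untargeted fluorescent reporter and, at 24 to 48 hours, calculate this for each enzyme separately:

Ratio = signal with the targeting guide / signal with the non-targeting guide.

A ratio reproducibly below one suggests collateral cleavage, though a normal one does not prove specificity. I will also look for extra bands below 28S rRNA.

All eight libraries then go to hfCas13d, four targeting and four non-targeting. When the counts arrive, I will check whether reporter or Cas13d transcripts fell in the targeted samples. If we later sequence DjCas13d at similar knockdown, I will distrust changes unique to it. Key hits get confirmed with CRISPR interference, because even hfCas13d can cut bystanders when the target is extremely abundant. If we move to lentivirus, I will retest the enzymes.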